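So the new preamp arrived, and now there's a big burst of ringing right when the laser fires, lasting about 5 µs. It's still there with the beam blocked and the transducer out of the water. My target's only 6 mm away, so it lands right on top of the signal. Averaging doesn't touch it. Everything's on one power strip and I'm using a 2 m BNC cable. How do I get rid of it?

This is almost certainly electrical pickup from the laser's Q-switch driver. It survives blocking the beam and removing the water, and averaging can't help because it is locked to the trigger. Your signal arrives at about 4 µs, so you need to shrink the burst or delay the signal.

The likeliest entry point is the 2 m cable, if it sits ahead of the preamp. Mount the preamp directly on the transducer, or use 10 to 20 cm of double-shielded coax, and put the long run after the gain. Keep it away from the laser head and umbilical, and make sure the preamp has a metal case bonded to the connector shells.

Next is the shared power and ground. Run the preamp from batteries or a linear supply, and move the laser to a separate outlet, keeping all protective earths connected. Clip ferrites onto the signal, power and trigger leads. The trigger cable can also complete a ground loop, so try triggering from a photodiode.

The new preamp may also be overloading and stretching a brief spike into a long ring. If the burst is clipped, or shortens sharply at lower gain, reduce the gain or filter ahead of it to your transducer's band.

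To tell these apart, fire the laser with a 50 Ω terminator directly on the preamp input. If the burst remains, work on the power, case and output cabling. If it vanishes, move the terminator to the far end of the input cable. A returning burst implicates the cable, while a quiet trace implicates the transducer, which you can shield with grounded foil, leaving the face clear.

The quickest workaround, if your focus allows, is to back off to 12 to 15 mm, moving the signal to 8 to 10 µs. You can also subtract an averaged beam-blocked trace taken with everything in place, provided the preamp isn't saturating.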